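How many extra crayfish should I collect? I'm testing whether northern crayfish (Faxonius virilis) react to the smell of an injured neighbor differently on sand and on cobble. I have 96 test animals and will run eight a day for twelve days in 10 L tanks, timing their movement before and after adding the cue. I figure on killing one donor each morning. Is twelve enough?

Three will do. Daily killing takes four times as many and confounds donor with day. Although the cue reportedly fades within hours unfrozen, promptly frozen wound rinse stays active for about a month.

In one session, chill three donors, including both sexes, for ten minutes and kill them by midline splitting, without chemical anesthetic. Cut across both claw palms and three abdominal joints, and flush each cut face with 10 mL of water. Filter and pool the resulting 300 mL, then immediately freeze fifteen 20 mL aliquots at −20°C.

Each morning, thaw one and make it up to 200 mL. Deliver 20 mL per tank, within about 5 cm of the crayfish, and discard whatever remains after about 3.5 hours. Even a hundredfold dilution works, so this tenfold one leaves a margin.

Labs have had mixed results with freezing, so check your batch against water controls throughout. Add food odor before both five-minute observations, require 30 seconds of baseline movement, and score time moving as (after − before)/before. Active cue scores more negatively than water.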